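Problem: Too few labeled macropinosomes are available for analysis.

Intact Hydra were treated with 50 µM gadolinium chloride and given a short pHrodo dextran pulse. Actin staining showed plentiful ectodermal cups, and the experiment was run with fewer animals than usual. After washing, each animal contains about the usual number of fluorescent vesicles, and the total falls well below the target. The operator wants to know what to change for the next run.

Likely cause: The animal number assumed that extra cups would become extra vesicles. Cups are intermediates and can accumulate by stalling or aborting. This treatment markedly increases cups without detectably increasing filled vesicles after a 20-minute pulse, so a k-fold cut in animals leaves roughly 1/k of the target.

Remedy: Divide the target vesicle count by the vesicles per untreated animal, using the same preparation and imaged area. Use that many animals in each group, and check the yield of the first treated batch. Reduce numbers only after a parallel dextran comparison shows a gain across at least three independent preparations of about ten animals per condition. The existing evidence is narrow, so a modest change remains possible.

Further checks: The reason for gadolinium's mismatch is unresolved. Film actin and dextran together, taking several frames within a cup's roughly two-minute life, and score the fraction of cups that leave a filled vesicle. Repeat the pulse with a pH-insensitive dextran, because poorly acidified vesicles may be too dim to count with pHrodo.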